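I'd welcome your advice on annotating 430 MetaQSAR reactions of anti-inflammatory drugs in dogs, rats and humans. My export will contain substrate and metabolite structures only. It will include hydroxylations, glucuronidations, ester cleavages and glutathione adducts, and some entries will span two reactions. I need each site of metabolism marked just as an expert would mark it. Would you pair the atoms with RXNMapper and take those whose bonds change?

I would use AutoSOM, which finds the maximum common substructure (MCS), the largest part both molecules share, and then applies chemical rules. It reproduces expert sites exactly for over nine in ten MetaQSAR reactions. Your route achieves about half on that database, where RXNMapper sometimes pairs an existing atom with a newly added one and invents a bond change. Plain MCS or LocalMapper would bring you to two thirds, so most of the benefit lies in the rules.

Begin by pulling out the two-reaction entries for manual annotation, as AutoSOM will not recognise them for you. For the others, the procedure is as follows.

1. Put charges and tautomers into a consistent form and align the structures.
2. Call a pair an addition if the metabolite is the substrate plus non-hydrogen atoms, and an elimination if it is the substrate minus them.
3. Identify glutathione adducts before other additions, and mark the atom that accepts the sulfur. In your hydroxylations and glucuronidations, mark the atom that gains a neighbour.
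4. In eliminations, mark the carbon that leaves at the broken bond. If a heteroatom leaves, mark its neighbour that stays. Ester hydrolyses take the carbonyl carbon.
5. Class everything else as complex. With an unchanged skeleton, mark atoms whose hydrogen count or charge differs. With a changed skeleton, relax the MCS matching and mark atoms whose surroundings differ.
6. Extend each mark to atoms equivalent by symmetry.

Spend your review time on the complex class, where roughly one MetaQSAR reaction in five comes out wrong. To put a figure on your own set, check 140 randomly chosen reactions by hand. At around 90% accuracy, the 95% confidence margin is five percentage points. Report exact, partial and neighbour-only matches separately, since crediting any overlap actually puts RXNMapper slightly ahead of MCS. Use exact agreement as your headline figure and release the reviewed AutoSOM labels.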